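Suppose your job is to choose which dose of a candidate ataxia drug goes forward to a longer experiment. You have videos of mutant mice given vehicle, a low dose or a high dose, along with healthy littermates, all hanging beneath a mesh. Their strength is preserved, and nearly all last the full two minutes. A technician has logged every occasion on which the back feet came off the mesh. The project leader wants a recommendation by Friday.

Your recommendation depends on which way you read that log. Call every entry a grip failure, and you may discard the dose that works. A healthy mouse clambers around and sometimes hangs by its front paws, probably because it can afford to. An ataxic mouse keeps its back feet anchored and stops repeatedly. Recovery could therefore push the count up while fall times stay flat.

So have the videos rescored under code. Count hindlimb releases with the forepaws holding, and put missed grasps and grip losses ending directly in falls in another column. Then count motionless spells and total their duration. Try a one-second minimum, fixed on pilot clips, because a three-second rule could miss many. If hang times differ, divide by time on the mesh.

Now look for the dose that moves mice towards their healthy littermates, with more releases and less stillness. This interpretation rests on narrow evidence, and a drug might also alter fatigue or exploration. Before recommending it, calculate Spearman correlations with beam missteps within each genotype and dose group. If frequent releasers walk worse or fall early, reconsider the direction.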